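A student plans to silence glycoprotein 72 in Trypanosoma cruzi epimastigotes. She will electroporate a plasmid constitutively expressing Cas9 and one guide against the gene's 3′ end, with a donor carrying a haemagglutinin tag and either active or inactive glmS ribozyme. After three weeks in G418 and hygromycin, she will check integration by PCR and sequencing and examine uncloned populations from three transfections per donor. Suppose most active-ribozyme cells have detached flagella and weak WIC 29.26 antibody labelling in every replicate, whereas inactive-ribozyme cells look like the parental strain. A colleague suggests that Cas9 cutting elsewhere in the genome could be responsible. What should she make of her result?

I start by asking what off-target cutting would predict. Constitutive Cas9 has weeks to act, but both sets of parasites carry the same enzyme and guide and undergo the same selection. To explain this result, unintended damage would have to dominate all three active-ribozyme populations while sparing all three inactive ones, and also mimic GP72 loss. With independent, uncloned populations, I find that very unlikely. The normal inactive-ribozyme cells likewise argue against the tag or the altered 3′ end being responsible.

I next wonder about the absence of added glucosamine. The ribozyme responds to glucosamine-6-phosphate, which the parasite makes for its own glycosylation, so cleavage without supplementation is plausible. The difference between active and inactive versions points to precisely that. Detached flagella and weak labelling of the WIC 29.26 glycan epitope are also what I would expect from depleted GP72.

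Provided sequencing confirms the intended insertions, I would read this as ribozyme-mediated GP72 knockdown causing flagellar detachment, and dismiss off-target cutting as the explanation. She should describe the silencing as constitutive under these conditions. An anti-haemagglutinin blot comparing the two lines would quantify it.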